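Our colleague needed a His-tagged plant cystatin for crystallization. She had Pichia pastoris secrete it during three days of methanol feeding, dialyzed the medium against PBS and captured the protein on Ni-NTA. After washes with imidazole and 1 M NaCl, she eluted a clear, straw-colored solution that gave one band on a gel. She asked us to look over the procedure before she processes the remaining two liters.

Add a wash with 1% lauryldimethylamine N-oxide (LDAO) while the cystatin is still on the resin. The straw color is probably a Pichia pigment that clings to secreted proteins. Salt and imidazole leave it attached, and a gel does not report it.

Working in 20 mM Tris, 150 mM NaCl, pH 8.0, she should wash with 20 column volumes containing 20 mM imidazole, 20 containing 1% LDAO and 30 of plain buffer, then elute with 300 mM imidazole. Triton X-100 will not do the same job.

Support for this wash is limited to nanobodies, so she should begin with two small portions and give only one the detergent. She can then scan both against elution buffer at equal protein concentrations. The broad pigment peak near 400 nm should disappear, leaving nothing detectable from 350 to 500 nm. She should also look for cystatin in the LDAO wash by SDS-PAGE and compare protease inhibition by the two eluates. Because detergent can affect crystallization, residual LDAO needs measuring before she sets up trays.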